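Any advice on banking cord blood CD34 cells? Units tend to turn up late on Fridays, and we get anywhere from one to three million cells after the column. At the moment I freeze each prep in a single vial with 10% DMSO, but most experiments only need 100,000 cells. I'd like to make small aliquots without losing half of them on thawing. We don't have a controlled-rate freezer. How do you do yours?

Small aliquots work well, and you don't need a controlled-rate freezer. I'd freeze about 150,000 cells per vial, so that a typical 70 to 80% recovery leaves your 100,000. That gives you 6 to 20 vials per unit. With so few cells, much of the avoidable loss comes during washing.

- Resuspend at 600,000/mL in cold CryoStor CS10 and dispense 250 µL into prelabeled, chilled vials. Your own 10% DMSO in FBS is a good cheaper option if serum exposure doesn't matter.
- Get the vials into a CoolCell or Mr. Frosty and into the minus 80 within about ten minutes, to limit DMSO exposure. Either gives roughly 1°C per minute.
- Move them to vapor-phase nitrogen the next day, or on Monday for a Friday prep. Carry them on dry ice, since small volumes warm very quickly.
- Thaw at 37°C until just a sliver of ice remains, which can take under a minute. Add 1 mL of medium containing 2% FBS or 1% albumin dropwise, transfer to a 15 mL conical tube, rinse the vial into it, and slowly bring to 5 mL.
- Spin once at 300 g for ten minutes. You probably won't see a pellet, so mark where it should be and pipette off the supernatant, leaving about 100 µL. Resuspend in cytokine-containing medium and plate in one well of a 48-well plate.

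For late arrivals, you can hold the anticoagulated unit overnight at room temperature and process it on Saturday morning. Aim to finish within 24 to 48 hours of collection, as waiting until Monday costs cells.

Split your next prep between small vials and one larger one, then compare viable recovery after a week in nitrogen. If the small vials fall well behind, count the supernatant to see whether you're losing cells in the spin. If you aren't, freeze 500,000 per vial and run several experiments from each thaw.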